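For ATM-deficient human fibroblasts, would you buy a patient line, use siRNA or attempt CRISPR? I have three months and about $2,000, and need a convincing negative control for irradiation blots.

Buy a patient line. Choose early-passage Coriell fibroblasts with two truncating ATM alleles and documented absence of protein, plus a healthy control. Both should fit your budget, but start the transfer paperwork now and freeze stocks early, because these cells grow slowly and senesce.

Harvest 30 to 60 minutes after 2 to 5 Gy, alongside unirradiated cells. Blot total ATM, ATM pS1981 and either KAP1 pS824 or CHK2 pT68. Avoid relying on gamma-H2AX, which DNA-PK also generates.

Add healthy cells given 10 µM KU-55933 an hour before irradiation, as a same-background control and a fallback if shipping stalls. siRNA leaves residual signalling, and CRISPR is only worthwhile if you need an isogenic knockout and already have immortalized cells.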